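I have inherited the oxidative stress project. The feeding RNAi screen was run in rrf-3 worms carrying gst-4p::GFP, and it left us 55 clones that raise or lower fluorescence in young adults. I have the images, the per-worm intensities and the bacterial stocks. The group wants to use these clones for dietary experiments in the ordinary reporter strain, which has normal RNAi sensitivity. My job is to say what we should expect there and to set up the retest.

My first thought is to multiply every effect by some fraction, since knockdown will be milder and selected hits are inflated. That should describe many clones, but it only lets a sign change happen near zero. The rrf-3 mutation also opens up resistant tissues such as neurons, where a gene might oppose its role elsewhere, and severe depletion might do the opposite of partial depletion. So my forecast needs a separate class: a few clones may reverse, even strongly, and gut-specific genes are eligible too. One in twenty or more is a loose guide. It rests on thin evidence from another readout, and both explanations are untested.

I'll grow the two strains side by side, match their stages, use two-sided tests and keep every clone that contradicts the screen. I need a control at the core of this readout, so I'll include skn-1 RNAi and check that it dims both strains.

For each strain, I'll compute log2(knockdown GFP / that strain's empty-vector GFP) with a confidence interval. I'll plot the ordinary strain against rrf-3, drawing the identity line and both zero axes, because a good correlation could conceal a few opposite responses. Each clone gets labeled retained, weakened, unresolved or reversed. Reversed means the two intervals sit on opposite sides of zero, and I'll confirm that in a fresh batch.

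Then I need to explain those clones. I'll look through their images for arrest, small bodies or damaged guts, which could shift fluorescence indirectly. Next I'll feed rrf-3 worms the clone diluted with empty-vector bacteria. If they now respond in the ordinary strain's direction, depth is the likely cause. If they don't, I'll compare gut-restricted and neuronal knockdown, remembering that rrf-3 physiology itself could contribute. I won't call any of these genes an activator or repressor until a mutant allele or tissue-specific rescue supports it.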